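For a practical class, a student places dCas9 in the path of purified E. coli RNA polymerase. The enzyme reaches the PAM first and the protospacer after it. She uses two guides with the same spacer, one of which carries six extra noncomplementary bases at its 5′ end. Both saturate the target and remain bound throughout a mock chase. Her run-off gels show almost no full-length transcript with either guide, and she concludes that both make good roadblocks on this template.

**When does a loose 5′ extension weaken a roadblock?** It does so when polymerase arrives from the PAM-distal side and rezips the DNA bubble. The tail probably helps the guide start peeling away from the DNA.

**Does that happen on her template?** It does not. Her polymerase meets the PAM-proximal face, away from the guide's 5′ end, and read-through from that side should stay near zero with either guide.

**How should she report the gels?** She should quantify run-off against a lane without dCas9, as usual, and keep her conclusion. Neither guide needs redesigning.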